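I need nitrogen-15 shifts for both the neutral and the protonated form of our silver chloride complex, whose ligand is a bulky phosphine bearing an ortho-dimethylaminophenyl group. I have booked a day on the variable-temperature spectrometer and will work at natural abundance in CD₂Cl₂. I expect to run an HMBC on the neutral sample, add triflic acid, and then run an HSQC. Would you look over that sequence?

Replace the triflic acid with 1 equiv of HCl, added at −70 °C. With a silver complex of this kind, triflic acid is known to protonate phosphorus and release the metal, so your second shift could belong to silver-free ligand. HCl puts that complex's proton on nitrogen and keeps silver attached.

Run the neutral HMBC cold for comparability. After adding HCl, stay at or below −50 °C, above which slow decomposition is reported. Assign the HSQC cross-peak to the protonated complex once the proton-decoupled ³¹P spectrum also shows a new silver-split signal.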